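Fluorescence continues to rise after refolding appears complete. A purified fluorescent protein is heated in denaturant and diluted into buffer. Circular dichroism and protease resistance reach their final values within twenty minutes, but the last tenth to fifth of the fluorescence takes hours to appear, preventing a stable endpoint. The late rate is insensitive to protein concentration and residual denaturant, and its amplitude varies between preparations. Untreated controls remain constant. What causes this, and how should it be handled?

The likeliest cause is chromophore maturation. A preparation-dependent fraction, probably trapped misfolded and immature in the stock or chemically altered by heating, refolds normally and then oxidises over hours. Slow proline isomerisation or chromophore repacking is the alternative.

- Denature the same variant with 5 mM dithionite to reduce the chromophore, then dilute into aerated buffer without dithionite. A reoxidation rate matching your late rate supports maturation.
- Refold with and without oxygen. Maturation should stall and resume on aeration, whereas rearrangement continues.
- Alternatively, denature early and late aliquots in 0.1 M NaOH. Rising chromophore absorbance (447 nm for GFP) indicates maturation.
- If these are negative, try cyclophilin, since acceleration implicates prolines.

For maturation, fit the tail separately, fixing its rate from one overnight run, and exclude it from the folding fractions and yield. Or read at twenty minutes against native protein from the same preparation, accepting a small contribution from maturation. To try to shrink the tail, unfold in 6 M guanidinium chloride without heat, minimise reductant, and express future preparations at 20 to 25 °C with good aeration.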